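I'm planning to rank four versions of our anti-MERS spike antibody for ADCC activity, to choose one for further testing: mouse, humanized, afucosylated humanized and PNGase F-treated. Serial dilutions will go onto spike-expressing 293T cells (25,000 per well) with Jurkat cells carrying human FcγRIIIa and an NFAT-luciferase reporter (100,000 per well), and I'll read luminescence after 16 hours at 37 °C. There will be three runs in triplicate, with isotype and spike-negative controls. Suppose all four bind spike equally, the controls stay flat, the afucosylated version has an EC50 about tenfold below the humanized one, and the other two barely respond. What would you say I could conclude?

These Jurkat cells light up when antibody bound to spike clusters their FcγRIIIa, so with equal binding and flat controls, the differences should come from the Fc. Removing core fucose tightens binding to that receptor, which fits a tenfold lower EC50. PNGase F removes the Fc glycan that the receptor needs, so that version should be nearly silent. Mouse Fc, especially IgG1, often engages the human receptor poorly, so that fits too, though it says little about activity in mice.

I do wonder whether a reporter could rank them differently from real killing, since Jurkats don't lyse the targets. But NK cells trigger ADCC through this same receptor, and afucosylation strengthens that interaction on them as well. The size of the advantage might shift with donor and receptor allotype, but I wouldn't expect the order to reverse.

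So I'd conclude that the afucosylated humanized antibody is the most potent, about tenfold ahead of the humanized one in this assay, with the other two too weak to rank against each other. Take the afucosylated version forward.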